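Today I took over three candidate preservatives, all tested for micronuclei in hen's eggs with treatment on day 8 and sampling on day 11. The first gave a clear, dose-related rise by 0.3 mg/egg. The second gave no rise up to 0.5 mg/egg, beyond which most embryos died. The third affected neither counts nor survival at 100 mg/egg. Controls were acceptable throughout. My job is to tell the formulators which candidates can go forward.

These need three different answers. The first is positive, and its low dose is no reason to repeat it. The third needs chemical evidence of exposure, from blood or allantoic fluid, before I accept a negative.

The second is the one I could most easily clear by mistake. When deaths cap the dose under 1 mg/egg, a genotoxic dose may simply be out of reach. Waiting until day 9 can allow about double the amount, sometimes tenfold, for reasons that remain unknown.

So I will order eggs for a new tolerance series on day 9, reaching beyond 5 mg/egg if solubility allows. Copying the existing doses would defeat the purpose. The main experiment will have both controls and at least three levels, topped by the highest that preserves 40% viability. Sampling stays on day 11. Each egg gets one application, because a bigger total delivered over three days has not proved more sensitive.

Only a handful of chemicals back this approach, so I will compare the two days' limits and report how much dose we gained.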